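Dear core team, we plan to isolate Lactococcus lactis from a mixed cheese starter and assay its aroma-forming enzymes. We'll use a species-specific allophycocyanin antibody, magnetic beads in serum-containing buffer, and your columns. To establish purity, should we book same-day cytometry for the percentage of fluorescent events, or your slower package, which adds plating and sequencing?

Thanks for the details. The quick option treats each detected object as having a single identity. When an instrument cannot resolve two touching things, it gives both the identity of the labelled one. Microscopists see this when a protein on the rim of one membrane pit is assigned to the marked pit beside it.

A lactococcus with another species attached would be held by the magnet and counted as one fluorescent event. Purity would be overstated, and you might credit L. lactis with its partner's enzymes. Please book the slower package.

We only suspect this in your starter, but with Lactobacillus acidophilus other species do come along despite a specific antibody, probably through surface proteins. Trypsin can release them there while leaving label and capture intact. We suggest splitting your first sample after bead binding. Wash out the serum thoroughly, as it inhibits trypsin, and treat one half with 0.25% trypsin-EDTA for 15 minutes at 37 °C before the column. Adopt the step if other species decline and recovery holds, and try a shorter digestion if your antigen proves sensitive.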